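In 75 nm template holes with spin-on carbon walls and a TEOS oxide floor, coated with a styrene-rich brush and underfilled with acid-cleavable polystyrene–poly(methyl methacrylate) (PS-PMMA), dissolving the self-assembled PMMA cylinder leaves a polymer plug tens of nanometers thick beneath the opening. Top-view images miss it, so treating these shrunk contact holes as open to the floor underestimates what must be etched.

The brush is a hydroxyl-terminated, 72% styrene copolymer, grafted from a 3.0 wt% solution at 220 °C for 10 minutes. On flat samples, it leaves the carbon PS-wetting but the oxide PMMA-wetting. That mismatch is the likely cause: in simulations with PS-wetting walls, a PMMA-wetting floor draws PMMA down and traps PS beneath the cylinder. Alternatively, confinement and fill depth could end the cylinder early, or the plug could contain pooled brush or undissolved PMMA.

After annealing at 230 °C for 30 minutes and soaking in glacial acetic acid for 5 minutes, cross-section a few holes by transmission electron microscopy, alongside a brush-only template.

- If only a thin brush layer remains, keep your usual short plasma clean.
- If both samples have thick residue, improve the brush rinse and section again.
- If only the assembled sample does, size a directional oxygen etch to it. Divide thickness by the in-hole etch rate, add overetch, and check that enough mask survives.

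A workable recipe is 10 seconds of inductively coupled oxygen plasma, 210 seconds of CHF3 plasma, and a tetramethylammonium hydroxide strip. Despite the plug, it transfers holes a little over 20 nm wide into the oxide with almost no diameter change. Recalibrate the times for your tool.

To try preventing the plug, first test wetting. Coat flat wall and floor samples, with and without brush, with lamellar PS-b-PMMA at 1.25 times its period (37.5 nm for a 30 nm period). Anneal at 230 °C and inspect optically. With PS at the free surface, islands indicate PS wetting and pits indicate PMMA wetting; use bare oxide as a PMMA-wetting reference. If the floor prefers PMMA, first try a neutral or PS-wetting floor, which leaves little or no residue in simulations, and section again. Otherwise, or if the plug persists, vary fill depth and acid time.

Flat films of the acid-cleavable polymer about 40 nm thick open down to a neutral underlayer and need no plug allowance. With ordinary PS-b-PMMA, acid alone leaves many pores blind even in flat films. Top views suffice when only surface diameter or placement matters. Whether template plugs form with other polymers, walls, brushes, floors, hole sizes or fill levels isn't established, so cross-section those before setting the etch time.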